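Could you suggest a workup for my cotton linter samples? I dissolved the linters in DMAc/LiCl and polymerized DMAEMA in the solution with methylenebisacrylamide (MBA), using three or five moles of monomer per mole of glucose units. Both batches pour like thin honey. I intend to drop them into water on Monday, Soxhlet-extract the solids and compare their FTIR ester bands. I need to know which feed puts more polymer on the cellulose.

Hold off on the water. Your batches can pour and still be full of crosslinked PDMAEMA microgel, roughly 30 µm across. Regenerating cellulose encloses these particles, and Soxhlet extraction cannot dissolve them. They can inflate apparent grafting tenfold or more, so remove them while the cellulose is dissolved.

1. Inspect a drop by dark-field microscopy, and reserve some of each batch unseparated.
2. Dilute 10 mL to 50 mL with dry DMAc containing about 6.6 wt% LiCl.
3. Centrifuge at about 1,450 × g for 10 minutes, keeping the pellet.
4. Filter the supernatant through a 10–16 µm sinter, then precipitate it in 500 mL of deionized water.
5. Soak the precipitate, pellet and reserved portion separately for five days, changing the water every two days. Vacuum-dry to constant mass.

Compare your feeds using the soluble fraction's R = I(1724 cm⁻¹)/I(897 cm⁻¹), and report pellet mass separately. The reserved portions reveal your own bias. If a pellet shows cellulose at 897 cm⁻¹, its filtrate may be unrepresentative. Treat R as a relative index, since it cannot prove covalent attachment.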